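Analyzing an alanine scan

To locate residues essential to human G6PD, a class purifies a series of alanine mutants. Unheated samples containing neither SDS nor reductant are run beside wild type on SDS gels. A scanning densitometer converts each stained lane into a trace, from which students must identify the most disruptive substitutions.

The peaks represent whatever survives electrophoresis. Functional G6PD separates into roughly 70% monomer, while mutants with impaired structural NADP+ binding can remain as a slower, defective dimer. Total dimer area therefore misrepresents function.

Integrate the three dimer-region peaks individually above baseline, along with the monomer, and divide each area by their combined area. Relative to wild type, an enlarged slowest peak with diminished monomer indicates damage. A normal trace does not exclude it. Because laboratories report mixed outcomes, verify these assignments by activity assays and size-exclusion chromatography.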